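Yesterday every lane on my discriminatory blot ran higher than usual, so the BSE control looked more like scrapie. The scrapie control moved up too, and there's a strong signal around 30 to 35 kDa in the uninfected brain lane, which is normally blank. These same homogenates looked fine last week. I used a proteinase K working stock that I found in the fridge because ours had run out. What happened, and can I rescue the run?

The borrowed proteinase K almost certainly underdigested your samples. Normal PrP runs at about 30 to 35 kDa and should disappear completely, so its survival in the uninfected lane is the giveaway. Incomplete trimming also leaves disease-associated PrP longer, which explains why both controls moved up. The stock may have lost activity in the fridge, or simply been more dilute than yours.

You can't rescue the calls from that membrane, even by comparing with the shifted controls. Underdigested BSE can retain the P4 or 12B2 epitope, so both mobility and antibody ratio are unreliable. Record the run as invalid. Your homogenates should be fine, though, and repeating from them is the best route.

Make or buy fresh enzyme and use last week's conditions. For an in-house method, that is typically 50 to 100 µg/mL for an hour at 37 °C, but follow the kit's figures if you use one. Stop the reaction as usual. If material is precious, digest just the uninfected, BSE and scrapie controls first, with the old and new stocks side by side. A blank negative lane and the usual gap of roughly 2 kDa between the unglycosylated bands, with the new stock only, confirms the diagnosis.

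If fresh enzyme also fails, check the dilution calculation and the actual block temperature. Then remake the digestion buffer, in case the detergent was omitted or an inhibitor such as PMSF or Pefabloc got in early.

Should you have no homogenate left, go back to frozen tissue. Leftover digest that was never inhibited or denatured can be digested again alongside identically treated controls, although I would regard that result as provisional. Anything already boiled in SDS sample buffer is unsuitable, because denaturation destroys the protease resistance you are testing for.

Freeze the new stock at −20 °C in dated, single-use aliquots marked with the concentration, and warn the owner of the fridge tube.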